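Dear colleague,

Arabidopsis buds dosed daily with potassium iodide grow petals with blunter cells. The iodide is there to remove hydrogen peroxide, yet the petals also show more superoxide, for reasons nobody knows. Either change could explain the shape. A sustained treatment can thus alter more than its label promises, which brings me to your proposal.

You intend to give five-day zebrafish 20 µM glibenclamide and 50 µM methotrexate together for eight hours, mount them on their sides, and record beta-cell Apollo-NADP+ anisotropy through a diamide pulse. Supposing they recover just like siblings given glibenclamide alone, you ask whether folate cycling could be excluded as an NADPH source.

You too would be reading a long treatment as one change, when the measurement sums everything it disturbs. Methotrexate is your iodide, folate cycling your peroxide, and the size of the NADP+ pool possibly your superoxide, though the cases share only a pattern. Stress appears to expand that pool, and prolonged methotrexate may prevent this by inhibiting NAD kinase. With no extra NADP+ awaiting reduction, recovery looks complete, and you would discard a real contributor.

Eight-hour co-treatment does give this false negative, but here timing offers an escape. Leave the stress at eight hours, since the adaptation may need them, and introduce methotrexate or vehicle at hour seven. Keep your original arm for comparison. Judge the plateau after ten minutes of washout: late methotrexate leaves it below baseline, while the half-time stays similar to vehicle.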